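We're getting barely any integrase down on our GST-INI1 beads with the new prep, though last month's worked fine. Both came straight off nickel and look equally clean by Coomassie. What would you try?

My best bet is that the new prep carries more bacterial nucleic acid. Integrase holds on to it through nickel, Coomassie won't show it, and it may compete with INI1, since RNA and INI1 need the same residues in the C-terminal domain. Not every RNA competes well, so the test is whether removing it restores binding. Aggregation is next, followed by a buffer difference or tired GST-INI1 beads.

Measure A260/A280 on both preps, blanking against their elution buffers. Clean protein reads about 0.6, and anything approaching 1 suggests nucleic acid. Then dilute some into binding buffer, spin at top speed for 15 minutes, and run the supernatant and pellet to see whether it stays soluble.

If the ratio is high, treat with Benzonase at about 50 U/mL with 2 mM magnesium, allowing extra time because salt slows it. Remove the imidazole, rebind to nickel, and wash with 1 M NaCl before eluting. A heparin column is a good fallback. If the protein pellets instead, keep the stock near 1 mg/mL in 0.5 to 1 M NaCl with 7.5 mM CHAPS, 10% glycerol and fresh DTT, and remove aggregates by gel filtration.

For the next pull-down, compare treated, untreated and any remaining old prep on the same beads, with a GST-only control. Match the final salt and imidazole, since a more dilute prep brings in more elution buffer. If the old prep now fails too, make fresh GST-INI1 beads.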